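Calcium indicators exist to make nerve activity visible. But fill certain normally quiet neurons in a mouse's hippocampus with a slow, sensitive one, and they become easier to fire, sometimes to the point of causing seizures weeks later.

Cell biologists meet a related nuisance when they pipette in a compound that releases calcium on illumination. The calcium can travel more slowly than in an intact cell, probably because unspent compound recaptures it. In both fields, observing is also intervening.

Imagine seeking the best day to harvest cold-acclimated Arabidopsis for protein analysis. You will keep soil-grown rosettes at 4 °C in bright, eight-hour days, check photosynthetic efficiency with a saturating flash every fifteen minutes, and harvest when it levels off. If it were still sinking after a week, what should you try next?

First ask what the monitoring touches, since a tool that engages a living process can also push it off course. The flash stands where the indicator and pipette stood, and photosynthesis is what gets pushed. Some of the decline could be your own doing, hiding the plateau you want.

Try measuring less. Limited evidence indicates that flashing chilled Arabidopsis more often than hourly can inhibit it substantially, despite the few photons involved, possibly because repair is slow in the cold. Restart with fresh plants and 60-minute intervals. Keep any daytime dark pauses near two minutes, as longer ones can add stress. Compare predawn efficiency with that of neighbours spared daytime readings, and measure still less often if those neighbours fare better.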